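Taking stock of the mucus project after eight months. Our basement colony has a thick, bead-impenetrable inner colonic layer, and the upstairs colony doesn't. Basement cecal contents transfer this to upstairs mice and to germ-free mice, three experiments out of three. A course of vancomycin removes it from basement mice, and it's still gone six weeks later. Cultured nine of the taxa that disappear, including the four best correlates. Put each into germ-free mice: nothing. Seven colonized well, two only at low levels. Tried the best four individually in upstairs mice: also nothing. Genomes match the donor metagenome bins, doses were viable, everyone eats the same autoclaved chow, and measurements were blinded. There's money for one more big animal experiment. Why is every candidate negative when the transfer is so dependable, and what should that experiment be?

My best bet is that your candidates need partners that germ-free and upstairs mice both lack, for example one releasing substrates that another converts into the signal. Every successful transfer delivered a community, and every failure delivered one strain. Next likeliest is that the responsible organism isn't among your nine, since vancomycin removes many passengers that correlate equally well. The two poor colonizers also haven't had a fair test.

Spend the experiment on vancomycin-treated basement mice, where partners may survive or regrow. After your usual course, give saline, all nine together, or each of the best four singly. Add an arm receiving an anaerobic plate sweep of basement material, which keeps a negative pool informative. Include treated mice given basement contents and untreated basement mice given saline as positive controls. Aim for eight to ten mice per arm across at least four cages, gavage daily for eight days, and measure bead penetration at six to eight weeks, because mucus matures slowly after colonization. Compare each arm with the vancomycin-only mice, whose mucus must still be penetrable then. If money allows, also give germ-free mice the nine, upstairs contents, or both.

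A strain that restores the layer is a hit despite its earlier failures. If the pool works but no single strain does, suspect a combination or the other five. If the nine work alone in germ-free mice, you have a sufficient consortium. If only the sweep and basement contents work, you're missing something culturable. If only basement contents work, suspect something the plates missed, and turn to spore fractions and mucosal scrapings.

Beforehand, sequence treated basement feces to see what survives, since vancomycin could remove partners too. Check stored upstairs recipient samples for taxa that engrafted in all three transfers, and add any you can culture to the pool. Confirm engraftment by strain-specific qPCR, and freeze sweep aliquots and cecal contents for later isolation.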